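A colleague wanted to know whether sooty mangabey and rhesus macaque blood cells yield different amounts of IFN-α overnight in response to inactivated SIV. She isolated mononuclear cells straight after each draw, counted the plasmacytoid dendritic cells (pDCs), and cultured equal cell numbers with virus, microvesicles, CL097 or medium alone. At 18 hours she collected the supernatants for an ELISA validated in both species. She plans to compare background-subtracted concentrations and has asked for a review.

The IFN-α here was measured in the supernatant, where early and late secretion both collect. That matters because mangabey cells respond to inactivated SIV within 2 hours and wind down sooner than macaque cells. With intracellular staining, only protein retained in the cell counts, so brefeldin A must go in at about 2 hours or a brief response can look absent. In her cultures, the early protein went into the very liquid she assayed. She needs no secretion block, and adding one would suppress her signal. She also processed the blood at once, which removes the concern that waiting may weaken mangabey pDCs.

Her analysis should go ahead as planned. She should confirm that CL097 worked and that samples fall within the standard curve, subtract each animal's microvesicle value from its virus value, and compare species with the animal as the unit of replication. The pDC counts belong alongside the concentrations. The result describes IFN-α accumulated by 18 hours, which is what she set out to compare.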